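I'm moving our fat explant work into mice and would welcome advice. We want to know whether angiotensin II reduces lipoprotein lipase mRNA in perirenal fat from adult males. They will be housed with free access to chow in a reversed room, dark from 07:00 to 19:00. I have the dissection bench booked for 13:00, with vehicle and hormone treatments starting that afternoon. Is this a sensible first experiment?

In your reversed room, 13:00 is the middle of the dark phase. Perirenal fat taken from young adult male rats at that phase shows no detectable suppression of lipoprotein lipase mRNA by angiotensin II. The same goes for fat taken at lights-on or after a 12-hour fast, whereas fed rats' fat responds when collected 6 or 12 hours after lights-on. This pattern isn't established in mice, but it would make a negative result from your slot hard to interpret.

Start with fed mice six hours after lights-on. That means 01:00 in your room, so consider acclimating a group to conventional lighting. Split each mouse's fat between vehicle and 1 µM angiotensin II for 12 hours. Keep preculture identical, and don't count on a two-day rest, because whether timing still matters by then is unresolved.

If you want to retain the mid-dark slot, test several fed mice at each phase and compare suppression directly. That tells you whether timing matters, though not why. Keep your slot if both respond clearly and similarly, and otherwise work from the six-hour collection.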